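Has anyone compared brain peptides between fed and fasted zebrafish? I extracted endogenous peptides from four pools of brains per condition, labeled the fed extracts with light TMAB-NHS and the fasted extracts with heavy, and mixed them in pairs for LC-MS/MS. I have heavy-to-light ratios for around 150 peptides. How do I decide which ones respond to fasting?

Filter by sequence before you run any statistics. TMAB-NHS can contain impurities that put iodine on Tyr and His or a cyano group on Cys. If your heavy reagent does more of this than your light one, susceptible peptides will appear lower in every fasted sample, and a t-test may reward that consistency.

Look for the side products by allowing one or two iodines on Tyr and His (+125.897 and +251.793 Da) and cyanylated Cys (+24.995 Da). Whatever turns up, withhold all peptides containing these residues from quantification. Their ordinary forms are the ones that lose intensity, and the altered forms are easily missed.

Test the remaining log ratios against zero, correcting for multiple comparisons. Repeat some pairs with the labels reversed, since a biological change will follow the fasted fish.

The problem has not been shown for every batch. You can readmit the peptides if one extract, split and labeled with both reagents, gives matching channels and negligible side products. Otherwise, list them as not assessed and measure important ones label-free.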